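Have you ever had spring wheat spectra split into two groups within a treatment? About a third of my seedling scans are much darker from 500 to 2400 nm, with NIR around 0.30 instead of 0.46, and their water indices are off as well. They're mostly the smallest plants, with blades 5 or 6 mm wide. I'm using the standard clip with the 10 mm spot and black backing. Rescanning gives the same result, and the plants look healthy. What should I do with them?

Those blades are almost certainly too narrow to fill the spot, so you are measuring leaf plus black backing. A centered 5 to 6 mm blade covers about 60 to 70% of a 10 mm circle, and 0.30 divided by 0.46 is 0.65, just as expected. Keep the plants in the experiment, because dropping the smallest would bias your treatment comparison.

Here is what I'd do:

1. Confirm it by plotting NIR reflectance against blade width, which should rise and level off near 10 mm. For a direct test, scan a wide leaf, trim it to 5 mm and rescan immediately. It should join the dark group.
2. Rescan through a smaller aperture. A narrow-leaf adapter is best, but a thin, matte black mask with a 3 to 4 mm slit works. Check that it is dark in the SWIR, as some black materials aren't. Scan the white reference and empty black backing through it, subtract that background from both leaf and white readings, and then take their ratio. Use it for every plant, and average more readings to make up for the lost signal.
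3. If masking is too noisy, lay two or three blades from the same plant edge to edge, with the same face toward the probe. Avoid gaps and overlaps, since a double layer raises NIR and exaggerates water indices.
4. If you can't rescan, estimate the covered fraction, f, from blade width. Leaf reflectance is then roughly the measured value minus (1 − f) times the backing reflectance, all divided by f. Try this on the trimmed leaf first, flag corrected scans, and run the analysis with and without them.

Be cautious with the existing water indices even after correction. Uniform darkening would cancel in a ratio, so their shift suggests that the backing contributes some signal, the detectors see different patches, or the small leaves really are thinner. Any difference that remains with the aperture filled is probably biological.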